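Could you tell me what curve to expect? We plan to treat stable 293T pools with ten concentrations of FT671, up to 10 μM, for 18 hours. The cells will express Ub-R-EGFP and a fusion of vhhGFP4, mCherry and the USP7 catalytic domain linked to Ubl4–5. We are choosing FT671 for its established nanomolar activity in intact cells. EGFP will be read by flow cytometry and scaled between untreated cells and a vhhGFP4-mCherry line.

Most people would worry about the drug getting in, but its activity in intact cells settles that.

I would look at the bottom of your scale, which comes from cells lacking the enzyme altogether. A protein takes up room and burdens a cell whether or not it works, and such a comparison assigns all of that to its activity. In fly clock cells, an overexpressed enzyme can shift activity between day and night, yet unrelated proteins can do likewise, possibly through the strain of making them. Parents making no extra protein cannot reveal this.

Your drugged cells will still have a large, idle protein bound tightly to the reporter. For this fusion, that is enough to keep EGFP close to its maximum and well above your nanobody line. Shielding may be the reason, though that is unproven. Expect a nearly flat curve even at 10 μM, making an excellent inhibitor look useless.

Before making pools, weaken the nanobody with R35Q. Numbering varies, so find the arginine just before the conserved framework 2 tryptophan. This cuts stabilization by nanobody alone about fiftyfold, but active rescue only about twofold. Verify that a catalytically dead fusion is now dim at matched mCherry, then run your 18-hour series. With that tether, you can expect a proper curve with an IC50 in the low tens of nanomolar.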